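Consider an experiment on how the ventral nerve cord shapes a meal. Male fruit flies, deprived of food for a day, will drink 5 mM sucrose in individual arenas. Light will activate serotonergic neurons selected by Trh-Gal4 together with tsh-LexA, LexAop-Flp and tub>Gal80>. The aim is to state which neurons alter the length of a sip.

Activation lengthens sips, but the line reaches beyond the cord. It also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain, the former resembling sugar-responsive cells in position. Reading the genotype as "cord only" therefore risks misplacing the effect.

Image the tagged effector in several experimental brains and cords, alongside full-driver and effector-free controls at the same settings. This reveals where expression lies, while responsibility for the behavior requires testing each group separately. In the meantime, attribute the longer sips jointly to the cord, SEL and PLP neurons.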